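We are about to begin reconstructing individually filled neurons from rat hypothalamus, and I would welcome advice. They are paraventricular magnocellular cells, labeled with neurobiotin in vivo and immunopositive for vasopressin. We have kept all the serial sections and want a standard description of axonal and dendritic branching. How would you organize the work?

What catches my attention is that these are vasopressin magnocellular cells. They can give off several axon-like processes, sometimes from one point, so settling on a single axon risks putting the others in your dendrite totals.

Image your fluorescent markers, including vGluT2, before any peroxidase development. Then catalog all outgrowths of the soma and proximal dendrites at 100×, confirming attachments through focus. Above all, withhold names until you have seen where each goes.

Keep four categories. Main axons sweep past the fornix toward the median eminence. Collaterals branch from them. Additional axon-like processes start independently and show vGluT2, sustained constant caliber or abundant fine beaded branches. Short beaded twigs on dendrites stay undecided.

Look outside the pituitary route too, including the habenula, amygdala and preoptic area. Label may drop out at myelinated tracts and return farther on, so keep searching and record such links as inferred.

Give minimum counts per category, both including and excluding undecided twigs. The supporting evidence is slim and mostly light microscopic, so test each cell individually.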